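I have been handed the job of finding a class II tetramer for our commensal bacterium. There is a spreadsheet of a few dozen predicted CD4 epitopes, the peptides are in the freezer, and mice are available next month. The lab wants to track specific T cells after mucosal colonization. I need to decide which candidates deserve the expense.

My instinct is to inject bacteria and recall with peptides, but the arithmetic worries me. If the response is scattered and one cell in 100,000 sees my epitope, a well of 500,000 gives five spots. I could reject a perfectly usable candidate.

So I will expand the cells first, priming subcutaneously with pools of nine, at 100 µg per peptide with 25 µg LPS in incomplete Freund's adjuvant. On day 12, their CD4 cells go into an IFN-γ ELISpot with irradiated splenocytes. Some wells get subpools of three, and others get whole killed bacteria. Those bacterial wells matter most, because they test natural processing.

I will subtract no-antigen counts and demand that both responses beat those of adjuvant-only mice. Big peptide counts alone must not tempt me. Promising subpools go into new mice, followed by single peptides.

I would like two tetramers, as one may fail. The evidence behind this design is slim, so my real test is enriched tetramer staining in colonized versus sham-treated mice.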